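A bright ring can appear where a filled circle belongs when indocyanine green is imaged photoacoustically in fine PTFE tubing. The dye probably adheres and aggregates at the wall, which would also explain its shifted spectrum. The smaller a vessel, the more of its signal can come from material on its lining.

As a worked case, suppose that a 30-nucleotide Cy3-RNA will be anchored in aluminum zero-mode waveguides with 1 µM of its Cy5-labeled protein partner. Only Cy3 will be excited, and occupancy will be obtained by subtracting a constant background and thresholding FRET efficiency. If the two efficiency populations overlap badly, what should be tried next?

The waveguide is a far narrower tube, and labeled protein lines it. Even without acceptor excitation, that protein supplies a fluctuating acceptor signal. If true binding gives an efficiency near 0.55, a stray contribution of about 40% of the unbound donor intensity crosses the midpoint cutoff and inflates occupancy.

No ring can be resolved here, so the distinction must come from the donor, which dims on binding but is untouched by sticking. Correct for bleed-through as well as background, and omit donor blinks and bleaching. Replace efficiency with A × (D − D0)², where A and D are acceptor and donor intensities and D0 is the trace's median unbound donor intensity. Set one threshold per trace, starting at one eighth to one quarter of the bound level, provided that this clears the baseline noise.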